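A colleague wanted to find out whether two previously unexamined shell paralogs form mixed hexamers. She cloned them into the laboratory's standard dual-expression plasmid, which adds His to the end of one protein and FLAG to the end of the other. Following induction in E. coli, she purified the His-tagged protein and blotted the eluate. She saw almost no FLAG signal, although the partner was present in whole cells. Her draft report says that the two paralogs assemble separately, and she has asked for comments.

The conclusion is premature, because she has tested only one tag arrangement and has not shown that she recovered the bait. She should first stain a gel of the eluate. A partner prone to aggregation can take an otherwise soluble bait into the pellet, leaving nothing to capture.

Even with bait present, the larger issue is where the tags sit. Two C-terminal tags work for some shell proteins and obscure association in others. Synechocystis CcmK3 and CcmK4 illustrate the risk: a C-terminal tag on CcmK4 is accompanied by apparent proteolysis, and tags at the same end of both subunits give a poorer signal. That pair is best examined with N-terminally His-tagged CcmK4 and C-terminally FLAG-tagged CcmK3. She should not just copy this layout, since it rests on qualitative blots and has no established mechanism. Her own proteins need their own comparison.

1. She should prepare each paralog with a short tag at the N-terminus and, separately, at the C-terminus. Expressing these alone will expose extra bands or insolubility. Insoluble constructs should stay in, because co-expression sometimes rescues them.
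2. She should then run all four bait and partner combinations together, which is the step most likely to change her answer. She can start with a T7 promoter and terminator for each gene, growth at 37°C, and three to four hours in 0.2 mM IPTG.
3. The same blot needs a sample in which His-tagged bait was co-expressed with FLAG-tagged bait. This establishes how strong efficient mixing looks in her hands. A real mixed complex may give less if it contains few partner subunits.
4. She should take forward the combination that delivers abundant, intact bait with the clearest partner band, and only then consider mutants.

If every arrangement stays blank despite good bait recovery and a strong control, she can report no detectable association under these conditions. If a band appears, native mass spectrometry with dissociation of the isolated hexamer can confirm mixing, although incorporation into native shells would remain an open question.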